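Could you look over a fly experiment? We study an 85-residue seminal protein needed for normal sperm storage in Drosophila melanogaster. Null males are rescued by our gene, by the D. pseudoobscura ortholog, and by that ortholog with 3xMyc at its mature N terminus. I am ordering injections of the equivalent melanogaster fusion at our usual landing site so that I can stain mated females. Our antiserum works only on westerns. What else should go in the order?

Add a single-Myc construct and a C-terminal fusion, and keep the tagged pseudoobscura stock alive. Your planned fusion may have no activity at all. Proteins that substitute for each other can still pack or process their ends differently, so an insertion that spares one can disable the other. Be especially wary if important residues lie near the N terminus.

Before staining, count stored sperm in mates of null males carrying each construct. Compare these with mates of wild-type males, null males and nulls carrying the untagged gene. Blot for fusion size and transfer as well, remembering that an inactive protein can arrive in the right part of the female tract. If several verified lines transfer intact protein without rescue, change the design, since further injections would reproduce the defect.

Stain with a melanogaster fusion if one rescues. Otherwise use the pseudoobscura fusion and describe it as a surrogate. In either case, use your antiserum on fractionated tracts from wild-type matings to check where the untagged protein lies, including compartment markers and a cytosolic marker for dissection damage.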